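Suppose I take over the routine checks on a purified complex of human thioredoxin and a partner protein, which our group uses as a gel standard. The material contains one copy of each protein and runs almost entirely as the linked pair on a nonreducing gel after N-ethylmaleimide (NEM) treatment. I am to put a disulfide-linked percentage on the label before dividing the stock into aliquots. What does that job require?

My first thought is whether the gel could be missing bonds. That worry arises when much more protein is associated than runs linked. Purified human Ero1–PDI is the example I know: the partners are about equimolar, yet only a small minority runs joined after NEM, and replacing PDI's resolving Cys400 with alanine makes it the large majority. With a gap like that, I could quote the wild-type band only as a minimum, and I would want mutants for comparison.

My material has no such gap. It is one-to-one, and nearly all of it already stays together in SDS. The bonded fraction cannot exceed the whole, so there is hardly any room for an undercount. Making a mutant or changing the quench could not meaningfully raise the number.

I need equal loads in two lanes, one reduced to confirm the partner ratio and the release of both chains, and one NEM-treated without reduction. I will keep the staining in its linear range and divide the linked band's signal by the total for linked and free protein. I am keeping our usual preparation and putting that percentage on the label.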